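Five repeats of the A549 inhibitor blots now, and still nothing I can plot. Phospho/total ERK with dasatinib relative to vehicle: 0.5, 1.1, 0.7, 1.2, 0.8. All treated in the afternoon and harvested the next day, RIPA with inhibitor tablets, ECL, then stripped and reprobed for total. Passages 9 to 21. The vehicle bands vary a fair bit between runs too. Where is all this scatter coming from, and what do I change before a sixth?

My best bet is the state of the cultures. Overnight phospho-ERK reflects confluence, spent medium and feedback rebound as much as the drug. Stripping and ECL saturation probably add noise, and with a mean of 0.86, there may be little lasting effect in these KRAS-mutant cells.

First, rerun your leftover lysates together, with phospho and total on separate gels and unsaturated exposures. If the ratios converge, blame the blotting and stop stripping. Otherwise, look to the cultures or harvest.

For the sixth, seed equal numbers of low-passage cells, treat at 70% confluence without changing medium, and harvest duplicates at 1, 6 and 24 hours with matched vehicles. Lyse immediately on ice, checking that your tablets include phosphatase inhibitors. Blot phospho-Src Y416 too: if it drops while ERK holds, plot that.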